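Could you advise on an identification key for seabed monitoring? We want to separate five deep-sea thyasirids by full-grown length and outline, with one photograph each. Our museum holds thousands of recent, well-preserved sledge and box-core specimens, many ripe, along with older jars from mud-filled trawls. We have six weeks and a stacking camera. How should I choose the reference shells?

Start by asking how many different ways your specimens had of being found. A detector that is blind to something gives a very consistent picture without it. Ordinary optical eye scans, for instance, can show a false tissue gap from several viewing planes, because all are built from light of one polarization.

Your recent lots are similarly repetitive, coming from surface skims or small plugs of seabed. Big individuals can be absent from them all, possibly through deep burrowing, rarity or patchiness. A key built on them could send a large, angular adult to the wrong species or genus.

Abundance and ripe gonads don't establish a thyasirid's final size or outline, so open the old trawl jars first, including those labelled as other species. Connect large shells to small ones by the size and sculpture of the larval shell. Arrange growth series, and photograph both ends wherever shape changes. For species lacking deep, large-volume samples, mark full-grown form as unconfirmed and keep maximum length out of the deciding couplets.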